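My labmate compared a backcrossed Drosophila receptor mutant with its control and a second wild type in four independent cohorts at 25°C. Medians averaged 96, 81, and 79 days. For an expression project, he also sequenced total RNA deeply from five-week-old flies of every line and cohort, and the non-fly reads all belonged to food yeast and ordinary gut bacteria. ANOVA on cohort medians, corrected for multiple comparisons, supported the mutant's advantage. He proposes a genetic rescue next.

He should go ahead with the rescue. Comparisons between separately kept stocks become misleading when one carries an unnoticed infection, most notably Nora virus. A sick control, often with a respectable-looking median of 45–60 days, can make a normal mutant seem perhaps 30–60% longer-lived. Where infection status is unknown, stocks need RT-qPCR screening, followed if positive by embryo bleaching, recolonization without untested feces, and retesting.

Here the sequencing has already answered that question. Nora, Drosophila A, C, and sigma viruses all have RNA genomes, so a substantial infection would have appeared among the non-fly reads. The flies were old enough for Nora titres to be high, and they came from the very cohorts whose deaths were counted, which also covers infection picked up during earlier handling. The survival figures agree, since both reference strains sit within the healthy range of about 70–90 days and the mutant exceeds them.

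Bleaching and repeating would therefore address nothing seen in these flies. His analysis properly treats the cohort as the replicate. If restoring the gene returns the median to about 81 days, he can attribute the extension to it.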